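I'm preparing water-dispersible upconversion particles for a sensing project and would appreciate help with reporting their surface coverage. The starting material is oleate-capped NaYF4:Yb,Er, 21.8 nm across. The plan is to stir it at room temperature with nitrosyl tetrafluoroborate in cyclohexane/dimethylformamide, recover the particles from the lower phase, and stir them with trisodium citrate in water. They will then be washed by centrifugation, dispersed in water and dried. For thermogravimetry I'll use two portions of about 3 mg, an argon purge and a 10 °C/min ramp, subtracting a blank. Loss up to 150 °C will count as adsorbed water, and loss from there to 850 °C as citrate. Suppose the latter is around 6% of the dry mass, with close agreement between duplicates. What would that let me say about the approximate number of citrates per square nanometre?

The balance cannot tell what is leaving, so it helps to set the scale first. Spheres of 21.8 nm with a density near 4.2 g/cm³ have about 65 m² of surface per gram. A 6% loss means 0.064 g per gram of core, which at 189 g/mol gives about 3.1 citrates per square nanometre. Each percentage point wrongly assigned therefore shifts the answer by roughly 0.5.

Leftover oleate or dimethylformamide would be counted as citrate, but would have to supply three percentage points to halve your result. A full oleate coat is roughly 8–10% of the mass at this size, so about a third would need to survive. That is unlikely after nitrosyl tetrafluoroborate treatment if the particles transfer cleanly and then disperse in water. Dimethylformamide and tetrafluoroborate do associate with the stripped surface, but citrate binds the rare-earth ions much more strongly, and the aqueous exchange and washes should remove most of both. My rough allowance for these residues is one percentage point or less.

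The argon purge introduces an opposite bias, because citrate leaves some char instead of burning away. Its sodium counterions can also hold back mass as carbonate, although bound citrate is partly balanced by rare-earth ions, and carbonate can react with the fluoride and release carbon dioxide by 850 °C. Some fluoride may leave as hydrogen fluoride too, offsetting part of the retained mass. I would expect these heating effects to alter the estimate by a few tens of percent at most, rather than severalfold.

You could reasonably report about 3 citrates per square nanometre, consistent with a dense coating of roughly a monolayer. Describe it as a thermogravimetric estimate that assumes smooth spheres and assigns all loss between 150 and 850 °C to citrate. A rough range of 2–4 reflects the systematic uncertainty better than the agreement between duplicates does.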